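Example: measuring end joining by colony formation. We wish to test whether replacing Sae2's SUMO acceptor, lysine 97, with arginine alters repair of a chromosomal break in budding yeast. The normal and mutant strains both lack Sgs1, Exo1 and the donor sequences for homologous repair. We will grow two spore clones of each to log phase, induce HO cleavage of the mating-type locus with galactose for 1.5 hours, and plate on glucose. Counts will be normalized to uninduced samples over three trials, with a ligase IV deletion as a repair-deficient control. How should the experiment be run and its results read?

Your uninduced plates correct for each strain's plating efficiency, which matters because sgs1 exo1 cells grow poorly. What they cannot cancel is escape from cutting, since an uncut cell forms a colony just as a repaired one does. If cleavage were 95% in one strain and 85% in the other, that could add nearly ten percentage points of survival and mimic a real effect.

There is little reason to expect such a gap here, though. Your strains share the same HO construct and target, and Sae2 acts after cleavage, with no evident role in galactose induction. Ninety minutes normally cuts the great majority of cells. The ligase IV deletion shows how much survival occurs without end joining, including escape, and the two spore clones guard against an odd poor inducer. A small shared background would only compress the fold difference.

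The samples could also differ in how much they divide during induction, because uninduced cells keep cycling while cut cells arrest. In slow-growing strains over 90 minutes this is modest and should be similar between genotypes, and plating the reference just before adding galactose largely avoids it.

Run it as planned. Grow the cells in raffinose or lactate so that glucose doesn't repress induction, match their densities, plate the reference, induce for 1.5 hours and plate on glucose, allowing slow colonies time to appear. Keep the ligase deletion in the same background. Quantitative PCR across the cut site at plating is an easy confirmation of comparable cleavage. Divide induced by uninduced counts, and read survival above the ligase-deficient floor as end joining, mostly precise religation. Higher survival in K97R means more end joining, consistent with weaker Sae2-dependent resection leaving ends ligatable for longer. Lower survival means less joining, and equal survival means no detectable effect in this background.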